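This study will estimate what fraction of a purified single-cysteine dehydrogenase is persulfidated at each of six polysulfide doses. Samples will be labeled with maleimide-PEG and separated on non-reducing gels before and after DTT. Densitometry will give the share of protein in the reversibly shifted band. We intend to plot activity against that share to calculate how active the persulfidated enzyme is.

Every dose will also have an unlabeled aliquot, run unboiled on the same gel. Polysulfide-treated single-cysteine SoxR can migrate entirely as a dimer without label and as a reducible PEGylated monomer with it. Should our enzyme act similarly, the shifted share might count bridged subunits as persulfides.

Where the unlabeled aliquot is monomeric, we will divide the DTT-reversible shifted signal by total lane signal and use that as the persulfidated fraction.

Where it contains a dimer that labeling removes, we will repeat the comparison after desalting and add a PEG-free aliquot with N-ethylmaleimide in the loading buffer. If the dimer outlasts both and remains sensitive to maleimide-PEG, its share of the unlabeled lane will be our provisional crosslinked fraction. If the quench eliminates it, we will count it as preexisting only with acid-quenched intact LC-MS support.

Doses with crosslinking or an unsettled discrepancy will be reported as yielding a reducible adduct from either a persulfide or a labile bridge, and will be excluded from the activity calculation.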